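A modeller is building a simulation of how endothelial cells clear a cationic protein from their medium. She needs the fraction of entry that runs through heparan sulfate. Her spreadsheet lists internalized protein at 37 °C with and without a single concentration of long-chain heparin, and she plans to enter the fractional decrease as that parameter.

Measured uptake sums free-protein entry and complex entry, and her subtraction assumes the latter is zero. With protein at P µM, chains at C µM (µg/mL divided by kDa) and n sites per chain (roughly chain charge magnitude over protein charge), P > nC leaves protein in excess. Aggregates can then multiply uptake severalfold, probably through endocytosis, corrupting her parameter.

Low doses sometimes inhibit instead, and laboratories disagree. She must therefore titrate across C = P/n and assess competition at C ≥ 3P/n. An aggregate-driven rise should become inhibition at 4 °C, against cold controls, and disappear with short fragments.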